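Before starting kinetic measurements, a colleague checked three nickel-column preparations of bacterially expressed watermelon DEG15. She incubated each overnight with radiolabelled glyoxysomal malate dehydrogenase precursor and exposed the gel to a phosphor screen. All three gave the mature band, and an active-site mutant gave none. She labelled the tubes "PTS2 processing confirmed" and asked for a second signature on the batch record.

I would sign for "proteolytically active" only. Her precursor has an unusually accessible junction, which even an unrelated cysteine endopeptidase cuts correctly. DEG15 working as a general protease would give exactly her gel. The mutant lane argues against a bacterial contaminant but says nothing about specificity.

The record should depend on two other precursors, thiolase and glyoxysomal citrate synthase. She should label both and combine each with freshly purified enzyme, 10 µL plus 10 µL, at 30°C for three hours and overnight. One set gets 2 mM calcium with calmodulin, and another gets 2.5 mM EDTA/EGTA. Buffer, mutant and mature size marker lanes belong on the same gel.

A preparation qualifies when both precursors give sharp mature-sized products that the negative controls lack. Weaker cleavage with chelators adds support. Plant-derived dimer would be a valuable check, since these conditions are not proven to support native processing.

All three preparations could fail, calcium and calmodulin notwithstanding. In that event, the kinetics should wait and the standard should stay.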